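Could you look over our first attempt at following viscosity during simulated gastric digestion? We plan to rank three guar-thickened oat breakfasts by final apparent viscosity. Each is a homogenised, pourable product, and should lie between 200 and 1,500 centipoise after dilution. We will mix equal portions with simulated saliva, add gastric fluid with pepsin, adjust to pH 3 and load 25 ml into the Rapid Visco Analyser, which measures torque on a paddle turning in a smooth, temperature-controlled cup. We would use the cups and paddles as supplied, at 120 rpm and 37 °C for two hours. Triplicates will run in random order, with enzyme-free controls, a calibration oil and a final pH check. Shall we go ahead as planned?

I first want to know whether the instrument can see these samples. The Rapid Visco Analyser becomes noisy at a few tens of centipoise, as I know from its general performance, so 200 to 1,500 leaves comfortable room, and 25 ml is a normal fill. Guar thins with shear, which makes the readings specific to 120 rpm, but apparent viscosity at one common speed is exactly what they intend to rank.

Could the samples settle or slip against the smooth wall? That would worry me with intact flakes or a stiff gel. These are homogenised and pourable, and a 100 micrometre particle in even the thinnest would sink less than a millimetre a minute while the paddle turns twice a second. Mixing wins easily.

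The cup deserves more thought, because I know the standard ones are aluminium, and this one will hold acid and chloride for two hours. If I assume corrosion of 0.1 mm a year over about 35 square centimetres, I get 0.2 mg of dissolved metal, consuming roughly 1 mM of acid. That would matter in water at pH 3, but oat protein and phosphate should buffer several times that amount. Guar is also neutral, so traces of aluminium should not crosslink it at this pH as they might pectin or alginate. My corrosion rate is a guess, but the final pH check would expose a serious underestimate.

Does anything else drift enough to reorder the products? Saturating a few tens of millilitres of headspace at 37 °C takes about a milligram of water, so even a hundred air changes would remove under one percent of the sample. Acid hydrolysis of guar is very slow in these conditions. Salivary amylase largely stops at pH 3, while pepsin acts on the protein and leaves guar alone, and the enzyme-free controls will show their combined contribution. Random order and the oil cover instrument drift.

None of these objections holds up, and I am fairly confident the ranking will be sound. They should go ahead as planned.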